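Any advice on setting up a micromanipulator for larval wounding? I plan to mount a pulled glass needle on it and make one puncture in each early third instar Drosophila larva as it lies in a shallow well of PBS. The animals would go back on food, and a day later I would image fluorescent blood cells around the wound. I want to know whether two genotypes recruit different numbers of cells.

Best answer: Look at what fills the well. Larvae this age can expel gut and fat body when punctured in PBS, leaving you fewer to image. Mineral oil may prevent that, and it is the first thing to try when organs come out.

Puncture about 30 larvae in each liquid yourself, alternating between them with the same needle, site and handling. Count extrusions, then next-day survivors with a melanized clot. If oil leaves clearly more intact survivors, fill your wells with it. If both do well, keep PBS, and if both do badly, adjust needle depth and handling.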